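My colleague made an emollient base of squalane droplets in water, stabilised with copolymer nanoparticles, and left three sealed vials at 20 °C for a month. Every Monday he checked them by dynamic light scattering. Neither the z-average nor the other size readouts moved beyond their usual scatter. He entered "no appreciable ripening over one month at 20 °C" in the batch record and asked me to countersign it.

A quick sign-off could overlook coarsening if the oil were slightly water-soluble, as n-dodecane is. Such oils diffuse from small droplets to large ones, and over weeks the distribution can widen beneath a steady z-average. His oil, though, is squalane, which is so insoluble that this transfer is negligible at room temperature. Steady readings, including the polydispersity, are what we should expect, and there is no reason to add centrifugation runs. His routine check supports the entry for the stated time and temperature, so I would countersign it as written.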